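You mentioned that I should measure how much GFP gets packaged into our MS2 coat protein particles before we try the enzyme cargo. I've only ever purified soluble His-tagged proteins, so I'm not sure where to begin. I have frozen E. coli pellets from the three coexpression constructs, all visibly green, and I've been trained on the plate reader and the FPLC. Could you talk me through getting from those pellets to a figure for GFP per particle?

You'll purify the shells away from free GFP, then measure GFP and coat protein in the same sample. Green pellets only show that GFP folded.

- Resuspend each pellet at 5 to 10 mL per gram in 50 mM Tris pH 7.5, 150 mM NaCl and 2 mM MgCl2. Sonicate on ice, treat with nuclease and clear at 15,000 g for 20 min.
- Add ammonium sulfate to 50% saturation, leave overnight at 4 °C, pellet, redissolve and spin again.
- Run on Superose 6 or Sephacryl S-500, following 280 and 488 nm if available. The roughly 27 nm shells elute well before free GFP. Confirm them by negative-stain EM or DLS, since aggregates also elute early.
- Read fluorescence against a standard curve of the same purified GFP variant in the same buffer.
- Measure coat protein by Coomassie gel densitometry against standards. Avoid A280, because packaged RNA inflates it.

With 180 subunits of 13.7 kDa, each shell contains about 2.5 MDa of coat protein, so 0.1 mg/mL is 40 nM particles. If that sample contains 200 nM GFP, you average five per particle.

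Cross-check using the GFP band on the gel, which also counts nonfluorescent molecules. Ideally, process GFP lacking its packaging tag alongside coat protein to measure background carryover. Start with half of each pellet so you have a second try.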